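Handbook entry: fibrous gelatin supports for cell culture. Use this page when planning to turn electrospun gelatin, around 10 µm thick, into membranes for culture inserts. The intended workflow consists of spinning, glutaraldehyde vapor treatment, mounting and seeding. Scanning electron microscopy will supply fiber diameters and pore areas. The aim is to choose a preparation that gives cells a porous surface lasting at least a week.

1. Spin bare gelatin, gelatin on foil and gelatin on about 175 µm of polyvinylpyrrolidone (PVP) fibers in one session. Bare mats can fuse in humid vapor or tear when handled. On PVP, which may act as a moisture sink, the fibers preserve their shape and diameter through 60–120 minutes of treatment.

2. Crosslink each in a separate, identical closed jar in a fume hood, over 25% glutaraldehyde for 90 minutes at room temperature. This stabilizes PVP-backed gelatin in saline beyond a week, which an hour does not.

3. Mount dry with the gelatin toward the cells. Avoid sharp bends, because the PVP is now a brittle film.

4. Immerse to remove the PVP. It has no amines for glutaraldehyde to link and remains soluble.

5. Quench leftover aldehyde, for instance in 2 M glycine for four hours, then rinse twice in buffered saline and soak in medium.

6. Compare images of fresh, crosslinked and washed samples, since cells encounter the final structure. Adopt bare gelatin if it is still fibrous and mounts undamaged, and default to PVP if it fails either test.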